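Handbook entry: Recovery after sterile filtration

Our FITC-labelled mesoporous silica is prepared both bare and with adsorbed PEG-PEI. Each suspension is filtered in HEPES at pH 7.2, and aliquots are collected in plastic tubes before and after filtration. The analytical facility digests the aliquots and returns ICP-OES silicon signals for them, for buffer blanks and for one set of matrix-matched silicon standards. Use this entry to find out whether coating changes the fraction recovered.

1. Check what produced the signal. PEG-PEI can strongly dim embedded fluorescein, so fluorescence assays need alkaline dissolution and standards for each formulation. These readings come from elemental silicon, so the dye's brightness plays no part.
2. Use the single silicon curve for both formulations, because their digested silicon responds alike. Calculate concentration as (signal − blank)/slope, and allow for dilution.
3. Multiply by suspension volume, since filters retain some liquid. Divide the amount after filtration by the amount before, and compare the two recoveries directly.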